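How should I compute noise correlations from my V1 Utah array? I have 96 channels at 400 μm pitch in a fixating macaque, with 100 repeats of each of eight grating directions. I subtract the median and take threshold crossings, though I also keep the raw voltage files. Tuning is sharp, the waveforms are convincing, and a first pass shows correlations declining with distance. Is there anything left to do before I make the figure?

The standard route is to correlate those crossing counts within each stimulus, but it can mistake shared voltage for shared firing. Median subtraction removes only the array-wide signal. What remains can drive electrodes 400 μm apart across threshold simultaneously, even with good tuning, convincing waveforms and a decline with distance. For Poisson-like counts with a shared artifact fraction c, you measure approximately c + (1 − c)r_true, so 5% contamination nearly doubles a true 0.05.

Check what fraction of each pair's crossings fall within ±0.5 ms. Expect the other channel's rate times 1 ms by chance, or 4% at 40 spikes/s. If many pairs exceed chance, removing a few channels won't help. Whiten the voltage before thresholding it.

1. Run a third-order, 300 Hz Butterworth high-pass forward and backward. Drop dead channels and subtract the median to obtain X.
2. Decompose the channel covariance as C = EΛEᵀ. Compute the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ, using just enough ε to stabilize near-zero eigenvalues.
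3. Flag events exceeding 3σ in WX.
4. Estimate C again from X with those events left out, recompute W and apply it to the entire recording. This matters because the transform should be fitted to background rather than spikes.
5. Take negative crossings at 6σ of the whitened background, aligned to their local minima. Inspect the waveforms and adjust if needed.
6. Reject anything beyond 20σ, and retain the lower minimum when two fall within 0.2 ms.

The method rests on limited, qualitative evidence, so plot your own coincidences and correlations against distance with and without it. You want the excess coincidences largely gone and most rates and waveforms preserved. Compare at matched rates if you lose spikes, since that alone lowers correlations.

Only then read the correlations as neural. Multiunit pooling and slow drift can still raise them, and whitening may distort true submillisecond synchrony.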